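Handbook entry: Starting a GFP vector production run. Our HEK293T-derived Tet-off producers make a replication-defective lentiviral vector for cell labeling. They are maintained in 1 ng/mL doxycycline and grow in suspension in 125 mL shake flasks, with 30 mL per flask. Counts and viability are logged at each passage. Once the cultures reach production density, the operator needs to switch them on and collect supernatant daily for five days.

1. **Wash the cells as usual, starting with a five-minute spin at about 200 × g.** Doxycycline represses production, and washing removes it promptly. Rinsing becomes a liability when 293T producers grow as a weakly attached layer that must survive a week of harvests. Those cultures are best drained and refilled without a rinse, because washing tends to make total yield lower and less consistent, probably by loosening the layer. Our cells grow in suspension, so there is no attachment to protect.

2. **Aspirate the supernatant.** Take as much as you can without drawing up cells, because the liquid left behind carries drug into the next step.

3. **Resuspend gently in 30 mL of warm, doxycycline-free medium, spin again, and aspirate.** Each exchange multiplies the concentration by retained volume / (retained volume + fresh volume). With 0.5 mL left over the pellet, this wash dilutes the free drug about sixtyfold.

4. **Resuspend at production density in doxycycline-free medium, using a new flask.** This dilutes the drug again and avoids the film of old medium in the growth flask.

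5. **Count the cells, record viability, and return them promptly to the shaker.** The count reveals any losses during aspiration, and quick handling keeps cells from sitting in a poorly oxygenated pellet.

6. **Collect and refeed daily.** Pellet the cells, keep the supernatant, and resuspend in warm, drug-free medium, working under the lab's approved vector containment. Daily collection limits the time that vector spends losing activity at 37 °C.

7. **Record infectious titer, volume, and viability for each collection.** Add up titer × volume across the five days to compare runs, since one early sample says little about total output. If production starts late, check that the medium and its supplements are free of tetracyclines.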